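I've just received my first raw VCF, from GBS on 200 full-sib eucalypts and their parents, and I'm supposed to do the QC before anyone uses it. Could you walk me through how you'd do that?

Keep the raw file untouched, and check samples before filtering markers hard. Start with bcftools stats and VCFtools to plot depth and missingness, then adjust these starting cutoffs to suit.

- Check the parents first, since everything depends on their genotypes. Ideally each has 20x or more.
- Set genotypes below depth 8 or GQ 20 to missing, because shallow heterozygotes often look homozygous.
- Remove sites missing in over half the trees, then progeny missing over 30% of what remains.
- Use PCA, relatedness and Mendelian errors to find duplicates, selfs and stray pollen parents. Unusually high heterozygosity suggests mixed DNA.
- Plot each site's heterozygosity against minor allele frequency. Expect heterozygosity near 0 (AA×AA), 0.5 (AA×Aa, Aa×Aa) or 1 (AA×aa), and count errors separately in each class. Some callers overcall heterozygotes even at high GQ, turning monomorphic sites into false SNPs, most of which the next filter removes.
- Keep biallelic SNPs with an 80% call rate and minor allele frequency above 0.1, as segregating markers should sit near 0.25 or 0.5.
- Drop sites with over 5% Mendelian errors, and likely paralogs with extreme depth or nearly universal heterozygosity that includes the parents.
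- Flag distortion at p below 0.001, but keep runs of distorted neighbours, which are often real in eucalypts.

If the depth filter removes most of your data, work from genotype likelihoods instead, using Lep-MAP3 for mapping. Hand over the filtered VCF with your commands and the counts remaining after each step.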